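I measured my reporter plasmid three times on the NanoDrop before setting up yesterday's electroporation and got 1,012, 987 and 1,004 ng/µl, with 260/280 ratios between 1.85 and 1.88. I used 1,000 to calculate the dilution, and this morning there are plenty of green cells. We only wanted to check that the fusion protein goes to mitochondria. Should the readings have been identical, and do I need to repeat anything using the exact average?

No, the readings needn't be identical, and there is nothing to repeat. They are all within about 1.5% of their mean, which is normal NanoDrop scatter. The average is 1,001 ng/µl, so using 1,000 put you out by 0.1%, far less than your pipetting error. The ratios are fine for plasmid DNA too.

Go ahead and image the cells today. If you want a reference for the localisation, stain with about 50 to 100 nM MitoTracker Red or Deep Red for 15 to 30 minutes and look for overlap. Judge it from dim to moderately bright cells, since heavy overexpression can leave protein in the cytosol or distort the mitochondria.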